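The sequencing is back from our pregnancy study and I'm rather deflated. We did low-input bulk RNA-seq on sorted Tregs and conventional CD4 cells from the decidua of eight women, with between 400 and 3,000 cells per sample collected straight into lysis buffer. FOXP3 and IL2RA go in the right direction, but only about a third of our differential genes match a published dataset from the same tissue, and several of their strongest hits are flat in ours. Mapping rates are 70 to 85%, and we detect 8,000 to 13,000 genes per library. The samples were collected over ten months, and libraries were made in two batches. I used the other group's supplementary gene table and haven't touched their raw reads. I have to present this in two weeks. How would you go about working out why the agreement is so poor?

My best bet is that much of the disagreement comes from comparing thresholded lists from different pipelines. A one-third overlap is common between small studies, and your mapping rates and gene counts are reasonable for this input. Their strongest hits being flat is the part to investigate.

I'd work in this order:

- Check that the comparisons match. Confirm gene identifiers, contrast, gestational age, labour status and sort gates. Then plot their log fold changes against yours, and test their up and down genes for enrichment in your full ranking. Good agreement here means cutoffs and power explain most of the gap.
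- Look at the flat genes donor by donor. Counts near zero suggest limited sensitivity, while good expression with a tight interval around no change suggests a real difference. If they are mostly FOS, JUN and heat shock genes, suspect digestion.
- Look for weak libraries and batch effects. Colour a PCA by cell type, input, batch and collection date. Use donor plus cell type in DESeq2 or edgeR, which also absorbs batch if pairs were prepared together. Rerun without the weakest pairs, especially if Tregs consistently had fewer cells. If batch coincides completely with cell type, no correction can separate them.
- Check the sorted populations. IKZF2, CTLA4 and TIGIT should be up and IL7R usually down. Uniformly shrunken differences suggest mixing, so revisit the sort files. Some decidual Tregs express CD127, so a CD127lo gate can give a different profile from a CD25hi CD26lo one. Also, if their conventional gate required CD25-negative, CD127-positive or PD-1-negative cells, it favoured resting cells, so shared activation genes could look Treg-specific for them and flat for you. These effects may not hold everywhere, so check whether the flat hits are activation genes, and stain spare cells for FOXP3 and Helios to see what each gate captures.

Download their counts or raw reads today, since running both studies through one pipeline is the most direct test. If access is controlled, ask the authors for a count matrix and carry on with the table. Spend the first week on these checks, then freeze the analysis.

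For the talk, show the PCA, paired marker plots, fold change scatter and enrichment result. If agreement stays poor, test an independent human Treg signature. Recovering that would support your data and let you present the remaining differences as an open question.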